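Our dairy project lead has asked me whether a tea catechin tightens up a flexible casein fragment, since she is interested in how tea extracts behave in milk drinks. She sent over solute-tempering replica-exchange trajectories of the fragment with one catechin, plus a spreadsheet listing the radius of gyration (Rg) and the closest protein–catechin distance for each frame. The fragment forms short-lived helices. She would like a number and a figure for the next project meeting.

A quick answer from this spreadsheet could credit the catechin with compaction it never caused. Sorting by distance and subtracting assumes that the distant frames represent free casein. Such frames can be swollen by something like 1 Å relative to a ligand-free simulation, even when everything looks converged, and that may be the whole difference. Perhaps binding removes compact conformations from the unbound pool. This rests on little evidence, so I have to measure the offset here.

First, then, I need to simulate the fragment without catechin, copying the force field, box and temperature ladder and running about as long. Until that apo run exists, I can tell her how the two sets of frames differ, but not what catechin does.

Second, I keep only the unscaled replica and check that the distance column uses heavy atoms. Anything within about 6 Å counts as bound.

Third comes her number, Rg(bound) − Rg(apo). I block-average each side and take the square root of the summed squared errors. A value inside that uncertainty means I detect no change in mean size. For the overall effect at the simulated concentration, I put every frame against apo.

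Fourth, I record Rg(unbound) − Rg(apo). Should it approach the bound–unbound gap, I cannot cite that gap as tightening. Fresh independent runs would test whether it recurs.

Fifth comes her figure, which needs helicity, because compact helical forms can become commoner at constant mean Rg. For each six-residue window, I divide its RMSD from an ideal helix by 0.8 Å to get x, then sum (1 − x⁸)/(1 − x¹²) to get Sα. I draw F = −RT ln P(Rg, Sα) for apo and bound side by side.

Last, I count frames above an Sα cutoff just past the main apo minimum and below an Rg cutoff enclosing the compact basin. I compare those fractions with their errors and repeat with shifted cutoffs. The caption must say that this prediction depends on the force field and awaits experiment.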